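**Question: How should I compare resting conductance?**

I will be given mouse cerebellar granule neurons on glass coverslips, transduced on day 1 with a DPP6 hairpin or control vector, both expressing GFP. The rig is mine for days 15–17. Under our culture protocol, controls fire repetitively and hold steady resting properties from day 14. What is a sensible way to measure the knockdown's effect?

**Best answer**

Any single measurement window can shortchange a slow response. Methane-producing cultures, for instance, can inexplicably consume isotope-labelled hexadecane weeks late, so the normal harvest catches them unfinished. Granule neurons likewise understate the effect of DPP6 knockdown at days 8–10, while still changing electrically.

But that requires sampling before things settle. Yours will be stable, with two weeks of hairpin exposure, and within the recommended 14–18 days.

An ordinary side-by-side comparison will do. Pick fluorescent cells, alternate control and knockdown coverslips, apply small voltage steps near rest, and calculate G = ΔI/ΔV. Use your booking as it stands.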